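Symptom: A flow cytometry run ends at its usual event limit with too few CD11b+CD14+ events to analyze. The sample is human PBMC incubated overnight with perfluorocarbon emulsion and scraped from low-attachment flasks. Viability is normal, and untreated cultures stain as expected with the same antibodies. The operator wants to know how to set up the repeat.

Such counts arise because labeling can lower the measured monocyte fraction roughly tenfold or more, possibly through adherence or CD14 internalization, while viability stays high. Doubling the run will therefore rarely suffice.

Budget for 5–12% of the frequency in identically handled unlabeled cells. Acquire live events equal to the desired monocyte count / (unlabeled fraction × 0.05), and stain enough to cover dead cells and processing losses. This factor is provisional, so check it in paired cultures from several donors. Track absolute monocyte recovery separately, since the remaining cells may be unrepresentative.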